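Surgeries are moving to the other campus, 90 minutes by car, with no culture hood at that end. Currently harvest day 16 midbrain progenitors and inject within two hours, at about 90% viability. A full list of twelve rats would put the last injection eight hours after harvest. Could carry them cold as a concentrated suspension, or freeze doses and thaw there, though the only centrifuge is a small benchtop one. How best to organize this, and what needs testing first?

I'd carry them cold and split the list into two days of six rats, bringing the last injection to about five hours. Stagger the differentiations so both are day 16, balance groups across days, and have a colleague prepare the first rat while you drive.

In your home hood, prepare one sealed tube per rat plus spares, in your usual vehicle with DNase. Hold at 2 to 8 degrees with a logger, avoiding contact with frozen packs. Mix gently just before loading.

First do a mock run, including the drive. Compare your vehicle with Hibernate-E at 0, 2, 5 and 8 hours, passing samples through the injection needle. Measure live cells per microliter, clumping and attachment 24 hours after replating, since dye exclusion misses cells that are about to die. I'd want at least 80% viability and replating close to your two-hour control. If eight hours passes, one day is reasonable. If concentrated cells deteriorate, carry them dilute and spin there.

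Freezing is better for repeated trips or using one validated batch, but means washing out DMSO without a hood. Your centrifuge is adequate if it holds about 300 g for five minutes, which many fixed-speed minis cannot.

Before the main cohort, graft three or four rats at the longest hold and check survival and TH at six weeks.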